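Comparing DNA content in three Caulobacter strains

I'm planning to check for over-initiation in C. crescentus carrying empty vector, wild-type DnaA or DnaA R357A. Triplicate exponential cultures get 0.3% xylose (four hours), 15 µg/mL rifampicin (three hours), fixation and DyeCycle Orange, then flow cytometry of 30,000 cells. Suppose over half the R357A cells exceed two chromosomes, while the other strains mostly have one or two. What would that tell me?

I'll follow the DNA from the origin to the histogram. During four hours of induction, each initiation starts another chromosome copy, and division shares those copies between daughters. Caulobacter normally initiates once per cycle, so I expect one or two per cell. A division defect could retain extra copies, but it would have to account for over half the population, and it may itself follow from over-replication. Plotting fluorescence against cell size would help me separate the two.

Rifampicin then blocks new initiation while existing forks finish, turning partial chromosomes into whole ones. Could that step create the difference? Three hours is ample for a roughly 4 Mb chromosome, and completing a normal round gives only two copies. Stalled forks, DNA breakdown or residual division would lower the signal per cell, tending to hide an excess. Hyperactive DnaA might allow some initiation after the drug is added, inflating the exact count, but that would itself be abnormal initiation absent from both identically treated controls. A sample fixed before rifampicin would show how much excess was already there.

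Fixation and washing could lose fragile, elongated cells, and a tight gate could exclude them, again probably understating the effect. The dye also sees plasmid DNA, but that is roughly a few percent of a chromosome and is present in all three strains. At the cytometer, stuck-together cells can count as one, although clumping would have to be massive and specific to R357A to produce this result.

I would therefore conclude that R357A causes over-initiation well beyond that caused by expressing wild-type DnaA the same way, consistent with a failure to switch off the ATP-bound form. I would report the fraction above two chromosome equivalents after run-out, calibrated against the vector peaks, and use an immunoblot if I wanted to claim greater activity per molecule.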